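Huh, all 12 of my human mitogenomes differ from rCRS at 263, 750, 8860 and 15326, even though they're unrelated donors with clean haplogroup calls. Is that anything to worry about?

No, that's exactly what you should see. The rCRS is essentially one European individual's sequence, from haplogroup H2a2a1, and it carries rare alleles at those positions. Nearly everyone else has 263G, 750G, 8860G and 15326G, so sharing them doesn't suggest contamination or relatedness. You'll probably also see 1438G, 4769G and 315.1C in most or all of your donors.

Keep them in your variant lists and submissions, because haplogroup tools such as HaploGrep expect them. Although 8860 and 15326 change amino acids in ATP6 and cytochrome b, both are benign polymorphisms.

In future batches they make a handy check. If one is missing from a sample outside H2a2, look for low coverage that your pipeline has filled with the reference base.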